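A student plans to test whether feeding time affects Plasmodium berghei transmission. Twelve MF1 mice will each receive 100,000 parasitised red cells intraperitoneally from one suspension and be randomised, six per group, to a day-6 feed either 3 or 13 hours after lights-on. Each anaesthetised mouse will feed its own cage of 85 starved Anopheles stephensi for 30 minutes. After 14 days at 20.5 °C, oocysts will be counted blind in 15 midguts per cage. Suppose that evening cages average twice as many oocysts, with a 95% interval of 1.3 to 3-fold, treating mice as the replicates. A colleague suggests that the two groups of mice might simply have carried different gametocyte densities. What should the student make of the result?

Oocyst counts reflect how many fertile gametocytes are ingested and how well the resulting parasites survive in the mosquito, so gametocyte density could certainly move them. However, the mice received one suspension and were randomised, and the interval treats mice as the replicates. Chance differences in density are therefore already part of its width. If feeding time did nothing, such differences would scatter the cage means around a ratio of one and rarely produce an interval of 1.3 to 3.

A systematic difference is another matter. If gametocyte numbers or maturity change between morning and evening, that is one route by which feeding time acts. The evening infections are also ten hours older, but explaining the whole result by growth would require infectiousness to rise roughly fivefold per day. That is unlikely by day 6, when P. berghei infectiousness has usually levelled off or begun to fall.

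The student should accept that evening feeds gave about twice as many oocysts under these conditions. Chance imbalance between the mice is an unlikely explanation. The result does not show whether parasite, mouse or mosquito is responsible, or establish a circadian rhythm. Gametocyte counts at feeding would help separate greater numbers from greater infectiousness per gametocyte.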